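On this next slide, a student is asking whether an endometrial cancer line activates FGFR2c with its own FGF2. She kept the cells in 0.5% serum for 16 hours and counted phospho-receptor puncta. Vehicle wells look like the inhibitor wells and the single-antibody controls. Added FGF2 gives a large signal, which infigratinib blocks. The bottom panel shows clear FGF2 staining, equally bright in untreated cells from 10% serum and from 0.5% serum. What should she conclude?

You may remember that a quiet baseline can mislead us. That happens when cells need serum to make FGF2. We starve them, their ligand dwindles, and the loop disappears even though added ligand still works. In that case we would make 10% serum the main condition and run starvation beside it. The evidence is slim, and labs working on different cells get different answers, so you should always check the ligand in your own line.

Now look at her bottom panel. There is just as much FGF2 after starvation as in full serum. The loss that would produce that false negative has not occurred, and low serum is simply giving her a cleaner background.

So we read this in the ordinary way. Divide puncta by nuclei, and compare vehicle with inhibitor. There is no difference. Compare added FGF2 with vehicle, and you see that both receptor and assay work. She should report no detectable autocrine FGFR2c activation under these conditions. A cell can contain a ligand without delivering it to its receptor.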